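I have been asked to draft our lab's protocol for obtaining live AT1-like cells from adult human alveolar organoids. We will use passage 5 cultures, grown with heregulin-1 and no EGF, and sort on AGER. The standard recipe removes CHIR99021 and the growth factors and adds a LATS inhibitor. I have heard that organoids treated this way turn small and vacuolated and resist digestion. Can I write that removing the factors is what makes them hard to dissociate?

No, that sentence goes too far. I can write that withdrawal causes the poor growth and is the likely reason for the unhealthy appearance. But organoids given the inhibitor in complete medium also become compact, so resistance to digestion could belong to LATS inhibition or to the AT1-like state itself.

I still have good reason to keep the factors, because AGER comes on without removing them and the organoids go on growing. The culture will contain SFTPC-positive cells too, and most of the live cells I recover will be transitional between type 2 and type 1.

I should allow for as much as 30 minutes of digestion in either medium. I will try TrypLE at 37 °C, pipetting and looking every 4 minutes, then count live AGER-positive singlets per dome. Comparing the suspension with stained intact domes will show whether I am losing positive cells, and a few withdrawal domes will show which medium supplies more.

My protocol will specify 10 days of expansion and 7 days of inhibitor in complete medium, with no promise of easier dissociation.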